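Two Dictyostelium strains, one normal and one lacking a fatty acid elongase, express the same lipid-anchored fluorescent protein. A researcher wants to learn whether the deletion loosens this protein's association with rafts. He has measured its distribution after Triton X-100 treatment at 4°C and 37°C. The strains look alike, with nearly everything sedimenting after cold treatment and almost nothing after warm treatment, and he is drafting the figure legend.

Writing "association is unchanged" would claim more than he has measured. To see why, assign each strain a temperature, M, at which half its reporter dissolves during a fixed incubation. Firmer association gives a higher M.

Cold pelleting establishes that M exceeds 4°C. Warm release establishes that M is below 37°C. Both strains thus satisfy 4°C < M < 37°C, which leaves room for a large difference.

Separating them clearly calls for an extraction temperature T such that M(mutant) < T < M(normal). The mutant's value is unknown, so T belongs a little below the normal value, where normal cells first begin losing reporter.

He can locate that point with a temperature series on the normal strain. Although 20°C is a reasonable first guess, it is not established for this organism. He should then hold T constant in a block and extract both strains in 1% Triton for 10 minutes, retaining the extremes and cytosolic GFP as controls. With three or more biological replicates, he can apply Welch's t-test to background-corrected pellet/soluble ratios at T. A lower mutant ratio indicates looser association without identifying its cause.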